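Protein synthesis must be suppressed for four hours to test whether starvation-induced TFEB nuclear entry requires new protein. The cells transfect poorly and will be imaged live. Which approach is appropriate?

Cycloheximide is the practical choice, provided you control for its effect on mTORC1. Blocking translation spares intracellular amino acids and may deplete NPRL2, part of the GATOR1 complex that restrains mTORC1 during starvation. Either can keep mTORC1 active, holding TFEB in the cytoplasm and mimicking a need for starvation-induced protein. Emetine and other translation inhibitors share this problem.

Start at 10 µg/mL, added as starvation begins to limit prior protein loss, and maintained throughout. Confirm suppression at the start and at four hours with a 10-minute puromycin pulse in parallel dishes. Image fed and starved cells with and without drug, and include 250 nM Torin 1 with and without cycloheximide. Blot matched dishes for phospho-S6K and TFEB phosphorylation (Ser211 or the mobility shift).

If TFEB still enters the nucleus, new protein is unnecessary. If entry fails, mTORC1 stays active and Torin restores entry, the import machinery needs no new protein, but the block upstream could simply be amino acid sparing or NPRL2 decay. In that case, measure intracellular amino acids before claiming a requirement, and blot NPRL2 with a validated antibody, since its stability in your cells is uncertain.

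If you lack a TFEB reporter line, use low-level lentiviral TFEB-GFP, or immunostain endogenous TFEB in a fixed time course.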